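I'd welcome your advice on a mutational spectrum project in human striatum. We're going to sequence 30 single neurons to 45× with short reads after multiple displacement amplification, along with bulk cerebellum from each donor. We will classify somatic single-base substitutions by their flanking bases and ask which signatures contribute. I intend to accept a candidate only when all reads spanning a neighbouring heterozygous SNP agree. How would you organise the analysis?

Your acceptance rule suits this job. I would question it if you were calling short deletions, because in similarly amplified neurons it rejects close to a third of the phaseable inherited ones. Your spectrum consists of single-base changes, which don't suffer that heavy penalty. Loosening the rule would invite artefacts into the very pattern you want to interpret.

First, align the cells and cerebellum to the same reference, mark duplicates, and apply your normal base and mapping quality filters. Build a confident set of heterozygous SNPs for each donor from the bulk data.

Second, identify substitutions in each neuron that are absent from bulk. Collect the read pairs covering both a candidate and one of those SNPs. Set aside candidates without such pairs, since linkage can't judge them.

Third, apply your rule as written. The mutant base must occur with just one SNP allele, and every spanning read with that allele must be mutant. This does most of the work, because damage to one strand or a polymerase mistake generally leaves some unmutated copies of the same haplotype.

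Fourth, choose a minimum number of linked reads for each neuron to keep its estimated false discovery rate low. Agreement among very few reads is weak evidence. Check recovery of germline substitutions at that depth as routine quality control, and remove poorly amplified cells.

Fifth, express each accepted change relative to the pyrimidine of the base pair and assign it to one of the 96 trinucleotide classes. Adjust for the sequence composition of the regions you could assess.

Finally, fit the signatures, pooling neurons by donor if individual counts are sparse, and resample the calls to see how stable the contributions are.

Go ahead with full agreement among spanning reads, just as you proposed.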